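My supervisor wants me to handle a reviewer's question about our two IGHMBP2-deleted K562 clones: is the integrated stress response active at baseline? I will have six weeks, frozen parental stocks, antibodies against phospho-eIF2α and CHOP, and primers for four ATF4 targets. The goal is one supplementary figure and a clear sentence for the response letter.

Most people would run the blots and qPCR, then answer "no" if they were flat. But those markers show no detectable increase in full IGHMBP2 knockouts of K562, despite modestly higher ATF4 translation readouts. I need to look at translation.

I'll put a two-color flow reporter into all three lines, with mApple following ATF4's upstream open reading frames and EGFP driven separately. Once thapsigargin confirms inducibility, I'll collect four days of median red/green ratios, each relative to that day's DMSO-treated parent. GFP itself drops in these cells, so a green-only change would need a reporter with those frames mutated.

The parent must get the inhibitor ISRIB too, at the same 500 nM for 24 hours, because it also responds slightly. I'll test the genotype-by-treatment interaction on log ratios and run IGHMBP2-TagBFP add-back against plain TagBFP.

Low-level eIF2α phosphorylation is my best guess at the cause, but this won't exclude altered reinitiation. My letter will say "consistent with mild activation" only if drug and add-back both significantly reduce a knockout excess. I'll thaw the cells tomorrow.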